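Dear Student,

A poor haul of edited bacteria looks like a shortage of the donor cells that deliver the editing DNA by mating. Yet extra donors can make it worse. Standard vectors lack the gene that stops repeat mating, so recipients are engaged again and again, and can die.

A weak Raman signal from berberine on silver particles invites the same mistake. Without added salt, berberine itself gathers the particles into clusters that amplify its signal. Enough to saturate them gives less signal than a moderate dose, possibly because it reverses their charge. Both methods need an ingredient that becomes harmful in abundance.

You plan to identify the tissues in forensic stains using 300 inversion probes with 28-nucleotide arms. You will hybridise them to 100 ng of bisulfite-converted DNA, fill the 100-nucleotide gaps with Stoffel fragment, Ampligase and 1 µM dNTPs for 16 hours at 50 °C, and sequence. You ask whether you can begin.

I notice a supply fixed at one generous level, and such generosity can feed competing processes more than the wanted one. Your nucleotides are the donors or the berberine, and your correctly filled circles are the edited cells or the signal. You could get mostly empty or chimeric products and decide that the stains were too degraded. Unlike the mating problem, this has no established cause or protective gene, so you must adjust the dose.

In this capture, raising dNTPs can lower the yield of inserts. Set aside arguments from Km and begin at 5–50 nM, keeping your time and temperature. Other groups' results are mixed, so first sequence the full panel on spare DNA at 5, 50 and 500 nM alongside your own concentration. Shortlist conditions by insert fraction, then take the widest target coverage. Make sure you could still identify tissues if only half of this unbalanced panel proved usable.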